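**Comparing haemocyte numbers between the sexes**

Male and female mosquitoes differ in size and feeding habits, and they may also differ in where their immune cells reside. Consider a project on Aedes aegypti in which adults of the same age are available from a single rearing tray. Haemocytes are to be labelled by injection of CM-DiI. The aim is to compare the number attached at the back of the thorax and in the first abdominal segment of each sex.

Cells at these sites should be counted through the back of the undissected insect. Although a dorsal wall preparation serves well in the middle of the abdomen, making one here disrupts the flight muscles. Broken fibres become labelled with CM-DiI, and haemocytes beside them can no longer be distinguished. An apparent sex difference could then reflect how much muscle was damaged. Neither fixative nor extra washes should be assumed to protect the count.

Begin by preparing PBS containing approximately 75 µM CM-DiI and 0.75 mM Hoechst 33342. Deliver it through a fine puncture outside the area to be scored, and hold the living mosquito for 20 minutes at 27°C. Anaesthetise it by cooling, then restrain it on a slide with its dorsal surface facing the objective. Move the wings to uncover the junction. The thorax must not be flattened or split, and the abdomen must stay attached.

Examine the specimen without delay. Focus beneath the cuticle and tally labelled cells within the same anatomical limits in every animal, using the nuclear stain for confirmation where it shows. Any anatomical dissection comes afterwards or uses other specimens.

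The loss caused by cutting has no established value that can be carried between species or laboratories. To estimate it, score some animals of each sex whole, dissect them and score the identical region again. For each individual, calculate loss = intact count − dissected count, and record whether muscle fluorescence has appeared.

Viewing through the body wall has its own limits. Cells lying deep in the thorax or beneath heavy pigment may go undetected, so confirm that visibility is comparable in males and females, and prepare both in the same way. The reason for avoiding dissection is local: in the eighth segment, remote from flight muscle, either preparation is suitable.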